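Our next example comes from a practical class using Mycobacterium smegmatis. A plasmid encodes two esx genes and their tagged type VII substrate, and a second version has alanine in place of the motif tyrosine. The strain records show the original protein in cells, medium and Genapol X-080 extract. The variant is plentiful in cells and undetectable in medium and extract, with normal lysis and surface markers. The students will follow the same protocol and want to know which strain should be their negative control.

Loss from the medium does not guarantee loss from a detergent extract. That matters when a motif mutant has been judged by its supernatant alone, and deleting the accompanying esx pair would then be the safer first choice. But look at these records. This variant has already been tested by Genapol extraction, and it is absent there while still being produced. It is a validated control for this protein. The students should use it, running cells, medium, extract and extracted pellet beside the original strain with the usual markers.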